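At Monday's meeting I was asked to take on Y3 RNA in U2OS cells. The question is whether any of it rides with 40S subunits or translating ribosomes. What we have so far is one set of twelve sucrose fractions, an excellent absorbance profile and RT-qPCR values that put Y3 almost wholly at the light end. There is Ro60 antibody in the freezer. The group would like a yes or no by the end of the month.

I cannot say no yet. The profile tells me the ribosomes held together, but Y3 could have let go in the lysate or the rotor. A little formaldehyde might give the same false negative. I may need around 2%, with sonication to break the cells afterwards. Support for that number is limited to another RNA in one cell line, so I will compare 0, 0.5, 1, 2 and 3%.

Each dose takes two 15 cm dishes at 80% confluence. Cycloheximide goes on at 100 µg/mL for 5 minutes and stays in throughout. Next come 10 minutes of rocking at room temperature with methanol-free formaldehyde in serum-free medium, glycine to 100 mM, and prompt collection and washing in cold PBS.

I will take each pellet up in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl, with DTT and inhibitors, then add 0.5% each of Triton X-100 and deoxycholate. Sonicating polysomes feels wrong, but fixed ones endure it, so I will use five 10-second microtip bursts on ice at about 30%. After a cold 10-minute clearing spin and a 0.45 µm filter, the lysate goes onto 10–50% sucrose.

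To recover RNA, each 400 µL fraction gets 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. It shakes for an hour each at 42°C and 55°C before purification. Separate protein aliquots get 15 minutes at 95°C.

My deciding number is Y3 at 40S and beyond divided by all Y3. I will go up in dose until it flattens, staying below the point where lysis falters. Smeared peaks will not put me off, because rRNAs can identify them.

For controls, Ro60 should follow Y3, eIF3 should remain centered on 40S, and an unrelated small RNA should stay put. I also need an unfixed aptamer-Y3 pull-down against aptamer alone, blotted for ribosomal proteins. Even then I will report comigration, because fixation can both miss contacts and catch neighbors.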